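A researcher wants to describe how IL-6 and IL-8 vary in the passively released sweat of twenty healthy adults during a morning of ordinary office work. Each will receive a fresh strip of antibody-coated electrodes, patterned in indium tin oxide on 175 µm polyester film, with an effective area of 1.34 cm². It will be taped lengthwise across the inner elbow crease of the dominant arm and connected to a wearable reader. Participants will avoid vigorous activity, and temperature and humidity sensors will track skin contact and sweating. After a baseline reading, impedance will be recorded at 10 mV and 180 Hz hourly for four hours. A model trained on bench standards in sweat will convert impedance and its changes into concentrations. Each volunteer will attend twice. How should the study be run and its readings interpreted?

The polyester is flexible, but the indium tin oxide on it is a brittle ceramic that cracks at roughly 1% strain. Surface strain is about half the film thickness divided by the bend radius, so your 175 µm film reaches that at a radius near 9 mm. Taped across the elbow crease, it can buckle to a few millimetres whenever someone drinks or lifts a phone. Ordinary office work will do this repeatedly.

Cracks raise resistance and admit sweat beneath the coating, causing cumulative drift and posture-dependent jumps. Your bench-trained model will translate these into cytokine changes. Temperature and humidity sensors will miss the damage, and it could recur at both visits. Tape also traps sweat, but the resulting settling should be smaller and partly visible in the humidity record.

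As placed, the strips will probably give false trends or fail, so those readings should not be interpreted as IL-6 or IL-8 variation. Move them to the flat mid-forearm, with a stiff backing and strain-relieved leads. Include an isotype-antibody electrode, take baseline after wetting stabilises, and check track resistance before and after wear. Interpret only changes from intact strips that exceed the reference electrode's drift.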